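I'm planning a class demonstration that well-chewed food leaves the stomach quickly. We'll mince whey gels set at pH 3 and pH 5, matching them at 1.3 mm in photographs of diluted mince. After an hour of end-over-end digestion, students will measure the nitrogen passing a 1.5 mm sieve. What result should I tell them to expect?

Uneven mincing would be the usual concern, but you are matching the sizes. Notice instead that you measure the pieces after separating them, and test them without doing so. Wherever particles adhere, preparing a tidy picture can dismantle the very objects that would be caught.

Your photographs could therefore promise too much. Expect essentially all the pH 5 gel to pass, but perhaps a fifth of the pH 3 gel to stay behind, though evidence is limited. Students might wrongly blame poor chewing.

Minced pH 3 whey gel is sticky, and probably forms clumps that outlast gentle tumbling. Give each group an extra tube to pour gently into a wide dish and photograph at once, in its own fluid. Have them tilt the dish, count whatever moves together as one object, and report the share of area in objects over 1.5 mm. Only then should they dilute it and take a second picture, in which any clumps should have come apart.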